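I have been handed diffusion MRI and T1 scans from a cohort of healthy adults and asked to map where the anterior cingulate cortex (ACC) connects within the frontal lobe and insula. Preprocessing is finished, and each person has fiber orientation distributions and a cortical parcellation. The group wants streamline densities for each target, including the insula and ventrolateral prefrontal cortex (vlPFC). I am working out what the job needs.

My worry is the lateral routes. They cross the cingulum, forceps minor and anterior thalamic radiation, whose anterior–posterior signal diverts even probabilistic streamlines. I'll track normally first. If insular and vlPFC routes are scarce and the intervening orientations run mainly front to back, I'll reweight.

On a template, in the coronal slice at the cingulate sulcus's anterior tip, I'll draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. I'll build a square above it, extend that equally forward and backward into a cube, and keep well-aligned white matter.

After aligning voxels and orientations, I'll sample a few hundred shared directions and compute each amplitude's across-participant standard deviation. The essential step, inside that region in native space, is F′(v,d) = F(v,d) / SD(v,d), for voxel v and direction d. This favors weak but consistent orientations. Then I'll repeat anatomically constrained tracking with unchanged settings.

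Routes should match macaque tracing, and uniform gains across targets would suggest mere flattening. Evidence is thin, and multi-tissue deconvolution is untested, so I'll report both versions.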